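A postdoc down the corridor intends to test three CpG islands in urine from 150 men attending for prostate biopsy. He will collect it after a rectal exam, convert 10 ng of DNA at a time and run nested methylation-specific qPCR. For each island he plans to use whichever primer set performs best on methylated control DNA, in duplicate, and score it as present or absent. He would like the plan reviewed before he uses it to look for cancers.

The main weakness is letting one primer set speak for each island. In low-input urine DNA, assays on different regions and strands of an island often detect substantially different patients, even after a rectal exam. Good performance on control DNA does not show that a second assay would be redundant, and duplicate wells only ask about the same region twice.

He should pair a forward-strand assay with a reverse-strand assay on another region, keeping outer primers under 200 bp apart. Either amplification makes the island positive, and the stronger signal is retained.

Compared with the more sensitive assay alone, this adds a few to about 25 percentage points of sensitivity per island. It also usually adds positives among biopsy-negative men, costing up to about 20 points of specificity, though usually much less. For an individual island, the gain usually outweighs that cost.

I recommend revising the order to six assays, budgeting for the extra false positives, and scoring each man out of three islands, with the cutoff set against the target specificity.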